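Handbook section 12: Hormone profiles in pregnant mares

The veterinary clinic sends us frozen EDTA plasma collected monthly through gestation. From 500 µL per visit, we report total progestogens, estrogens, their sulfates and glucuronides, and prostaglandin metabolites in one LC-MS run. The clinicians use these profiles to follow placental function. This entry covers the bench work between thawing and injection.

Direct extraction can leave enough protein to foul the column, but immediate precipitation can drag bound hormones into the pellet. Step 2 addresses this and matters most.

1. Mix the sample with internal standards for 5 minutes at 4 °C so that they accompany it throughout.
2. Add 10 µL each of 20 mg/mL proteinase K and 0.25 M CaCl2. Shake vigorously at 37 °C for 15 minutes. Digestion improves recovery, probably by releasing hormones from their carriers. Do not acidify, since phosphoric acid can make recovery worse.
3. Remove protein by adding 250 µL of 0.1 M ZnSO4 and 500 µL of cold methanol. Shake for 10 minutes, then spin at 3,200 × g for 10 minutes, both at 4 °C.
4. Combine 750 µL of supernatant with 450 µL of water. At about 25% methanol, the analytes are retained without prior evaporation.
5. Load onto about 20 mg of conditioned HLB. Wash with 1 mL of water and 1 mL of 5% acetonitrile, then elute with 1 mL of acetonitrile. Strong anion exchangers can trap sulfates, while MTBE misses conjugates and most prostaglandin metabolites.
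6. Validate with and without enzyme at three spike levels. For equal spikes, percent recovery is 100 × (area spiked before preparation)/(0.59 × area spiked afterwards), where 0.59 is the fraction transferred. Use raw areas, because internal standard ratios hide losses.
7. Compare native yields in pregnant and nonpregnant mares, since spiked, stripped plasma may bind differently. Confirm that yields plateau with digestion time, and include an enzyme blank and reference plasma to check background and accuracy.

Support for this preparation is narrow, so complete these checks before reporting equine results. Other acids may behave differently. Results represent totals rather than free hormone, and parent prostaglandins would need separate stability checks at 37 °C.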